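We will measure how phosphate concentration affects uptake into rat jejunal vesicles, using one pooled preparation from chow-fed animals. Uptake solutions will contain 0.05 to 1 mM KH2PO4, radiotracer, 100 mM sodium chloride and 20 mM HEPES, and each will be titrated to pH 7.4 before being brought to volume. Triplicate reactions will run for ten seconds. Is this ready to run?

Differences between animals are the usual worry, but a single pool removes them from this comparison.

The rising dose of salt is more interesting, since whatever accompanies a test substance can masquerade as its effect. In feeding experiments, dihydrogen phosphate acidifies the diet despite sodium controls, and can raise intestinal uptake in a way not reproduced with pH-matched blends. Reports are inconsistent, so feeding studies need to check this.

For acid to mislead you, however, it must differ between treatments. Your vesicles share one dietary history, and every solution is titrated with its phosphate already present. At pH 7.4, the balance of phosphate forms is the same whichever salt you weighed. Go ahead.

1. Prepare the solutions with KH2PO4 as drafted.
2. Run the triplicates with your usual filter blanks.
3. Plot uptake per milligram of protein against phosphate concentration.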